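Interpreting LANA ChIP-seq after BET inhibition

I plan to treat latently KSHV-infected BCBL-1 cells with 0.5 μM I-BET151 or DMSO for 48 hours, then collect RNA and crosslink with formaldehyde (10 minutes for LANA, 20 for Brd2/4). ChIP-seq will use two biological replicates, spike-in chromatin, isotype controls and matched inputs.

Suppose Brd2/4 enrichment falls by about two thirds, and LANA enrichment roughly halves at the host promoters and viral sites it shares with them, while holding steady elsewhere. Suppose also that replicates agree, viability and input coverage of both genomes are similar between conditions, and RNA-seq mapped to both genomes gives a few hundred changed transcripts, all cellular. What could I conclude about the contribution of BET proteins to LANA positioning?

Comparative ChIP-seq is most straightforward on a genome whose copy number and overall state stay constant between conditions. A latent viral episome need not meet either requirement. BET inhibition could conceivably reactivate KSHV, redistributing LANA and producing new genomes that dilute its enrichment. Reactivation sufficient to halve the signal, however, should raise lytic transcripts sharply, since even a small reactivating fraction expresses them abundantly. No viral transcripts change, and viral input coverage is steady, which argues against both reactivation and episome loss.

The method also assumes that the target is similarly abundant and recoverable in both samples. Lymphoma cells such as BCBL-1 are sensitive to BET inhibitors, so declining health, less LANA or poorer chromatin could lower enrichment. Those effects would tend to be widespread, whereas LANA holds steady outside the shared sites, with spike-in normalization and similar viability. The different fixation times do not confound this, because each protein is compared with its own identically fixed control.

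Finally, 48 hours allows secondary changes in transcription and chromatin, and a few hundred host transcripts do change. These could contribute at individual promoters. They are a less convincing explanation for the whole pattern, because LANA loss follows Brd2/4 co-occupancy and also occurs on a viral genome whose transcription is unchanged. This limits claims about physical tethering more than it limits the finding of dependence.

The supported conclusion is that BET bromodomain binding helps maintain LANA occupancy at shared host promoters and viral sites during latency, while LANA binding elsewhere is insensitive to this degree of inhibition. The remaining half of the signal is not necessarily BET-independent, since about a third of Brd2/4 enrichment also remains. Recruitment or stabilization by Brd2/4 is a plausible mechanism, although establishing that it is direct, and which family member matters, would take rapid, selective depletion or an interaction-defective LANA.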